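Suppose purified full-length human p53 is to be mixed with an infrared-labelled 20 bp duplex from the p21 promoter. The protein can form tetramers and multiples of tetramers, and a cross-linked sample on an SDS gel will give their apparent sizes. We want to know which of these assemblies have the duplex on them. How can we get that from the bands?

A hasty reading would call every higher band DNA-bound, although fixed p53 forms those bands without DNA. Consider how each signal arises.

First, cross-links keep subunits together in SDS, so position gives an assembly's apparent size. Second, the stain reports protein, whereas the dye reports DNA. Third, a free 20 bp duplex runs far ahead of a tetramer, so dye at an oligomer band marks retained DNA.

Chemistry might suggest that none would remain, since glutaraldehyde reacts poorly with duplexes. In fact, label runs at the single, double and triple tetramer. It might be attached, trapped, or reversibly bound to protein that is still folded. To allow for each possibility, keep the gel cold, omit heating and standardise time in SDS.

The procedure follows. Bind up to 2.5 µg p53 to up to 250 ng duplex in 50 µl, allowing 5 minutes on ice and 15 at 25°C. Add 5 µl fresh 0.25% glutaraldehyde, giving roughly 0.025%, for 20 minutes at 25°C. Separate on a 4–12% MOPS SDS gel at 4°C and 150 V for about 3.5 hours. Scan, stain, and score DNA carriage from the dye at each protein band.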